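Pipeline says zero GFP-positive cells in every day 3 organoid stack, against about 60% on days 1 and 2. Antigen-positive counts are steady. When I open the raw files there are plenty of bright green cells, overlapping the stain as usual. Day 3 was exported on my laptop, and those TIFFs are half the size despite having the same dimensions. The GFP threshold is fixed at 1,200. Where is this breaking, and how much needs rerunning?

Your laptop almost certainly exported day 3 as 8-bit instead of 16-bit. That halves the file size and caps pixels at 255, so nothing can pass 1,200. The antigen counts probably survive because that channel uses an adaptive or low threshold.

Confirm by checking Image > Type in Fiji for a day 2 and a day 3 TIFF. Then re-export day 3 from the raw files at 16-bit with display scaling off, and rerun only that day plus any pooled summaries. Test one stack first. Converting the small TIFFs back won't restore the original intensities, and lowering the threshold would spoil the comparison.

Days 1 and 2 can stand. Add a bit-depth check on loading so this throws an error next time.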